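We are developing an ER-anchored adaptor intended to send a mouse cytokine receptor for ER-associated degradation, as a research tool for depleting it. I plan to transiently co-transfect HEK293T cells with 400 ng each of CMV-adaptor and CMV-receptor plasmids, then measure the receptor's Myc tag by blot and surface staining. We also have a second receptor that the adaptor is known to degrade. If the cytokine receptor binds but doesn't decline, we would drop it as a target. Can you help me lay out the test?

Most labs would begin with one strong dose of each plasmid, but a negative result there could make you discard a usable target. CMV-driven MHC class I can look resistant to the viral effector US11 in HeLa cells, despite being bound and despite being degraded when expressed at lower levels. The evidence is qualitative, and your adaptor and cells may cope with a different load, so find out by varying the receptor dose.

Start with 400, 80 and 20 ng of receptor plasmid. Pair each amount with either 400 ng of adaptor or none, and add promoterless filler to reach 800 ng. Leave the adaptor under CMV. Put your known sensitive receptor through the same series. This comparison matters more than anything else in the plan.

Next, work out the share of receptor left with adaptor at each dose. Divide it by the share left of an unrelated Myc-tagged protein, such as CD99, and subtract the result from one. A specific loss that climbs as the dose falls tells you that abundant receptor was hiding the adaptor's activity.

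In that event, make the lowest reliably detectable level your standard. Using less plasmid needs no cloning. If you prefer another promoter, measure its output first, since a candidate such as SFFV is strong in many lines. Should the 400 ng condition already show strong, specific degradation, you can keep it.

Then confirm turnover, starting with a 30-minute pulse and chases of 0 and 45 minutes, with and without adaptor. Surface staining cannot replace this, because surface receptor can hold steady while newly made receptor is destroyed. If you want to compare the two receptors, also test them at the levels found in the cells where you will use the tool.

Drop the target only if loss stays weak with verified lower expression per cell, the control receptor is degraded, and the chase shows no adaptor-dependent turnover.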